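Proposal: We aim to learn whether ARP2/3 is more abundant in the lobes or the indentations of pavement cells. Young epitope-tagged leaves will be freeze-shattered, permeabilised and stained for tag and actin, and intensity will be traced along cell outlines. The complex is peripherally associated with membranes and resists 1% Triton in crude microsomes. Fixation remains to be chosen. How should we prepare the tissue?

Review: You need to breach a barrier without disturbing what lies behind it. Treatments are seldom so selective, and a firmly fixed control can hide their damage. Protease meant for the outside of bacteria, for example, can digest internal proteins in leaky cells while an anchored control persists, possibly because it is shielded.

Your actin stain could give similar false comfort. If detergent removes ARP2/3, both regions may fall towards background, and a real difference would be reported as none. Such extraction can occur after standard aldehyde fixation, notwithstanding the microsome result, though its extent hasn't been measured.

I recommend crosslinking with MBS both before and during fixation. Dilute it freshly from dry DMSO into PIPES–EGTA–magnesium buffer containing 0.05% Triton, avoiding Tris, glycine and thiols. Use 400 µM for 20 minutes, then 200 µM together with 2% formaldehyde and 0.5% glutaraldehyde for an hour, at room temperature. A milder detergent is not an established substitute. Once the tissue is crosslinked, washed and shattered, permeabilise it for an hour in 0.1% Triton.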